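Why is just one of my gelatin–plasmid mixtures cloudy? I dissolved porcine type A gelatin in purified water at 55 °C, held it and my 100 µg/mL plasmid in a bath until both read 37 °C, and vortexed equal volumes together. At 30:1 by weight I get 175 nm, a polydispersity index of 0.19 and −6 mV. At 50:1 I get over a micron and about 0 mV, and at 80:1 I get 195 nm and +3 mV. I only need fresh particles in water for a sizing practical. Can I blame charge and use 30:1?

Yes, that is the sensible reading, and 30:1 is a good choice.

Oversized gelatin–DNA particles can also arise when plasmid goes into gelatin that is still around 55 °C. That can double the diameter and widen the distribution considerably. However, both of your solutions read 37 °C before they met, so this cause is absent and your temperatures need no adjustment.

What you describe is ordinary aggregation near charge neutrality. With less gelatin, the DNA leaves the complexes slightly negative, and with more gelatin they become slightly positive. In between, there is too little repulsion to keep them apart. Your cloudy tube sits right where the zeta potential changes sign.

For the practical, carry on as you have been:

1. Make 3 mg/mL gelatin in purified water near pH 6, dissolving it at 55 °C and leaving out salt. This is 30 times your DNA concentration.
2. Let it and the plasmid reach 37 °C in your usual bath.
3. Transfer the DNA into the same volume of gelatin, then give it a full minute at the vortexer's fastest setting.
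4. Measure size, polydispersity and zeta potential on the day. A batch of 150–200 nm, with an index around 0.2 and a small negative charge, is ready to use.
5. Prepare a couple of independent batches beforehand to confirm that the result repeats.

Stick to the ratio you measured. Success at 30:1 and 80:1 does not make the values between them safe, as your middle tube shows. If you switch gelatin or move into a buffer, check ratios and mixing temperature afresh, since the best conditions may shift.

You also have no need for a stabilization step. Repeated heating and chilling after assembly is useful for particles that must endure coating or culture medium, whereas yours will be measured fresh in water.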